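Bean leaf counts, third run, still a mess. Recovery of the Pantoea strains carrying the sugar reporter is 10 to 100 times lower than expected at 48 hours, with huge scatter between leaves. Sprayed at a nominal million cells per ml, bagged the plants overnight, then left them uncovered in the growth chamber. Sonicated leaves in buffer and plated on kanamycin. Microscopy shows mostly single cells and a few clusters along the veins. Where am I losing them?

Most likely they're dying as the leaves dry after unbagging. Patchy survival along veins fits that.

1. Compare uncovered plants with ones kept loosely bagged for all 48 hours. If bagging rescues the counts, keep humidity above 90%.

2. Plate with and without kanamycin, using rifampicin instead if your strains are resistant. More Pantoea without kanamycin means plasmid loss or injured cells. Patch those onto kanamycin: growth means you should recover without it, while failure calls for a stabler vector.

3. Macerate and plate some sonicated leaves. If many cells remain, switch to homogenizing.

Sample six to eight leaves at time zero, unbagging and 48 hours to locate the drop. If counts start low, titer the inoculum and spray ten times more concentrated, to runoff.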